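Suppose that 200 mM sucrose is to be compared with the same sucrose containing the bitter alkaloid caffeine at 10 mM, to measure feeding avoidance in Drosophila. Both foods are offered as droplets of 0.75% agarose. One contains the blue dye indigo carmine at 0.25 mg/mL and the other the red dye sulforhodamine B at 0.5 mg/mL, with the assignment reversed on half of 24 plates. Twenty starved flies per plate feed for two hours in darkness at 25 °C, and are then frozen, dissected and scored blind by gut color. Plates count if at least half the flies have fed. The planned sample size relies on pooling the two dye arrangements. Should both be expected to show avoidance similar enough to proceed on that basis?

The two arrangements would differ if one dye changed how much caffeine the flies taste. Caffeine does stack with aromatic dyes in water, so the amounts matter. Sulforhodamine B at 0.5 mg/mL is about 0.9 mM, and indigo carmine at 0.25 mg/mL is about 0.5 mM. Even complete one-to-one binding would leave 9.1 or 9.5 mM caffeine free, a difference too small to alter avoidance appreciably. Neither caffeine nor the dyes are appreciably volatile, so separate droplets should also keep their identities for two hours.

The flies might prefer one dye for its own sake. Darkness removes visual cues, leaving taste, and these are ordinary concentrations for this assay. Any faint flavor is set against 200 mM sucrose on both sides and a clearly bitter dose of caffeine on one. A modest bias would raise apparent avoidance on twelve plates and lower it on the other twelve, cancelling in the mean. It would add some scatter, but for illustration, a shift of 0.1 each way on a plate standard deviation of 0.2 only raises that to about 0.22.

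Once the food is eaten, dye could be excreted, or a little red could mask a little blue. Starved flies take large meals and store sugar solution in the crop, so plenty should remain after two hours. Freezing stops further passage, and dissection reveals small amounts that the cuticle would hide. Blind scoring keeps our expectations out of the borderline calls.

Finally, excluding poorly fed plates could unbalance the groups. Every plate offers concentrated sucrose without caffeine, however, so hungry flies have an acceptable meal in either arrangement, and few plates should fail. That much sugar may soften the deterrent effect of caffeine, but it would do so equally with either dye.

We can be fairly confident that both arrangements will show avoidance of similar enough size to pool, and we should proceed with the 24 plates as designed.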